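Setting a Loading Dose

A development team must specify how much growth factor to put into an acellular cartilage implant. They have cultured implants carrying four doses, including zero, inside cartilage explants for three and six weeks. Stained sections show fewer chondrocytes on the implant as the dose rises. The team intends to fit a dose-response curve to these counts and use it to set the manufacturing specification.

A curve fitted straight to these counts could favor the dose that lets cartilage deteriorate most. Over weeks in culture, the articular surface erodes and appears to release chondrocytes onto the implant. A dose that preserves the matrix may cut this supply and thus seem inhibitory.

Before fitting anything, pair every count with a blinded grade of the whole articular surface in that section. Use 0 for smooth, 1 for loss of the thin lamina splendens, 2 for moderate superficial erosion, and 3 for total surface loss. Average within explants, plot both measurements against dose at each harvest, and compare doses both overall and among similarly eroded explants.

If erosion and counts fall together, protection is plausible and the curve does not justify lowering the dose. A dose giving extra cells without extra erosion has a better claim to recruitment, although cell division may contribute. Where doses share few grades, attraction and release remain inseparable.

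Laboratories disagree about this association, and grade matching has not been validated. Confirm the relationship in tissue from several animals before writing the specification.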